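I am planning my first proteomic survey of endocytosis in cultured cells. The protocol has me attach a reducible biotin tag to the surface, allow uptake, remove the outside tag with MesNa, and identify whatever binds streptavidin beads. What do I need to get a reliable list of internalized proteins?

Tag that survives stripping looks like uptake, so measure the residual fraction r in never-warmed, stripped cells alongside your background-corrected uptake f. Contamination equals r(1 − f) / [f + r(1 − f)]. If it matters for your proteins, mask stripped, intact cells with 25–50 µg/mL free streptavidin for 30 minutes in the cold, then wash extensively before lysis. Subtract an identically handled, never-warmed control from every peptide. Results differ among laboratories, so confirm that masking clears your control's staining and leaves internal label detectable.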